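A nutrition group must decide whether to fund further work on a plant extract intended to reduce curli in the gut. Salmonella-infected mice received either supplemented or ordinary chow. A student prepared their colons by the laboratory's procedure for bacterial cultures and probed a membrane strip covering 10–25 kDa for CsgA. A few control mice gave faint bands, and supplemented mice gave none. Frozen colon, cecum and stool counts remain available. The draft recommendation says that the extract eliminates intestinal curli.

Question 1. What would approving this recommendation in haste get wrong?

It would equate missing monomer with missing curli. Culture procedures apply formic acid once, but curli in intestinal tissue can resist that and stay in the well, which this strip excluded. Both groups might contain plenty of amyloid. The faint control bands could represent just a small released fraction.

Question 2. How should the student obtain a sounder result?

The student should repeat the acid treatment and drying for three full rounds, setting aside a bit more than three days.

First, each colon and cecum is ground under liquid nitrogen. A 50 mg portion is boiled for 10 minutes in 500 µL of SDS sample buffer and sedimented at 25,000 × g for 5 minutes. The pellet gets two washes with 500 µL of water.

Each round then consists of dispersing the material in 500 µL of fresh 90% formic acid under a fume hood, holding the whole suspension at −80°C for 1 hour, and freeze-drying it for 24 hours in acid-rated equipment.

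The final residue is mixed with 50 µL of 1× SDS sample buffer and centrifuged at 25,000 × g for 2 minutes. Without delay or boiling, 20 µL of supernatant goes onto a gel with 5% stacking and 12% resolving layers. Everything, including the wells, is transferred and probed. Controls are acid-treated purified curli and identically handled tissue from uncolonized mice and, ideally, mice carrying a curli-deficient mutant.

Question 3. What would justify further funding?

Several control mice should show monomer (15–17 kDa) and dimer (about double), while comparably colonized supplemented mice lack specific signal in both bands and wells. Signal restricted to wells requires additional rounds. Because the method has little validation, equal aliquots given zero, one and three rounds should confirm a shift into bands, which a good standard cannot establish. Even this qualitative result would support follow-up without proving elimination.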